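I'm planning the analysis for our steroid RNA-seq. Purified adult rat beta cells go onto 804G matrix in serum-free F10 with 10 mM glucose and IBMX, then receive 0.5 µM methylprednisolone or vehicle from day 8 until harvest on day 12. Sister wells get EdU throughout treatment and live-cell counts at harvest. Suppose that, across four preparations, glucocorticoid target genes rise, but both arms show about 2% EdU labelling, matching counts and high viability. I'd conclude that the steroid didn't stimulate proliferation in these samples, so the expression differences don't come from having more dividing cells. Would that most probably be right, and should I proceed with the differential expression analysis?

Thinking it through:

The concern is whether the sequenced steroid samples contain more dividing cells, and the evidence comes from EdU and counts in sister wells. Glucocorticoids cannot simply be assumed to restrain beta cell division under every culture condition, but here the answer is being measured in the same preparations over the same treatment period.

A short EdU pulse could miss an early wave of replication. Labelling throughout days 8 to 12 closes that gap, since cells entering S phase at any point should retain the label. Prolonged EdU exposure can impair later divisions, which might flatten the counts relative to unlabelled RNA wells. However, cells must enter S phase to incorporate it, so substantial recruitment by the steroid should still raise the labelled fraction above 2%.

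Extra division could also be concealed if the new cells died or detached. That would require selective loss that happened to equalise both labelling and cell number across four preparations, and high viability gives no encouragement to that reading. An inactive drug is ruled out by the induced target genes. Nor is a saturated assay plausible, because about 98% of cells remain unlabelled. Contaminating cells that divided faster under treatment would likewise have added to the total EdU signal.

Counts alone would be too coarse to detect a small response, but together with cumulative labelling they leave little room for a meaningful shift in composition. A slight difference could still affect transcripts confined to cycling cells, and a response after day 12 remains possible, though that would not alter what was harvested.

The conclusion is most probably right for these samples and this window. Proceed with the differential expression analysis, including preparation as a blocking factor so that each steroid sample is compared with its own vehicle control.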